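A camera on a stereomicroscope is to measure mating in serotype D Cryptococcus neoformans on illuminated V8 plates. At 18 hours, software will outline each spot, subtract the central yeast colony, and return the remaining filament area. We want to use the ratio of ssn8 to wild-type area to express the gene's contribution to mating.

Reading a ratio below one as impaired mating would misclassify a repressor. Measured area is roughly time since onset × average expansion rate × visible fraction. One product cannot reveal its factors, and ssn8 crosses start earlier yet leave thinner late fringes.

Therefore measure onset directly, and sample away from edges. Image spots and sparse V8 spreads at 8–9, 18 and 44 hours, viewing interiors at 100–200× and discounting parent-only filaments. Results differ between labs, so compare both readings with your ratio. Expect both to favor the mutant, and let them determine the reported direction.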